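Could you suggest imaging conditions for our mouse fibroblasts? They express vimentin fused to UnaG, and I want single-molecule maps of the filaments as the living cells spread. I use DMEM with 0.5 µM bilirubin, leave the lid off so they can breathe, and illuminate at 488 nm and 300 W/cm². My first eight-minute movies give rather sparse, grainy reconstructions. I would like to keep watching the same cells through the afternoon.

Remove the oxygen, even though the cells are alive. Just before imaging, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and your bilirubin to phenol-red-free, high-glucose DMEM with 75 mM HEPES (pH 8) and 2% w/v glucose. Although photo-oxidation turns UnaG off, it will keep blinking, switching off about five times more slowly and giving brighter events. The mixture also protects against this intense light, which can freeze cells in aerated medium. Return them to growth medium afterwards. Protection is established in only Cos7 cells, so compare intracellular movement in your illuminated and unilluminated fibroblasts for several hours.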